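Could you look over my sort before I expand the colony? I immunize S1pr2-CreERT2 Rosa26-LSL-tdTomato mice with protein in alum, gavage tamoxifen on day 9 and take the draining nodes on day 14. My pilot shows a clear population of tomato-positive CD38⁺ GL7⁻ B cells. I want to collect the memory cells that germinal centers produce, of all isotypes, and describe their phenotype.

Your gate will collect two populations. S1pr2-CreERT2 also labels activated B cells that become memory without entering a germinal center (GC), and these may be about half of your sort. They arise throughout the response, so later tamoxifen will not remove them. They divide much less than GC cells, however, so you can separate them by division history.

1. Breed mice carrying S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA and Col1a1-tetO-H2B-mCherry. Drop tdTomato because it overlaps with mCherry.
2. On day 6, inject 2 mg doxycycline intraperitoneally, then supply 1 g/L in drinking water with 5% sucrose for six days. This stops mCherry synthesis, and each division halves the signal.
3. Gavage tamoxifen on day 9 and harvest on days 12–19. For later output, shift the whole schedule.
4. Stain with B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786 and IgM-PerCP-eFluor 710. Put viability dye, CD4, CD8, NK1.1 and F4/80 in a near-infrared dump channel.
5. Gate live, dump-negative singlets, then B220⁺, CD38⁺ GL7⁻ and ZsGreen⁺ cells.
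6. Set the mCherry boundary in each mouse, with follicular cells as the high reference and CD38⁻ GL7⁺ CD95⁺ GC cells as the low reference.
7. Collect low cells, which have divided at least four times, as GC-derived, and high cells as GC-independent.

Add no isotype or antigen gate. Selecting IgM⁻ IgD⁻ cells discards over half your target, and bait can enrich the contaminants.

Results are mixed between labs, so check the separation in your mice. Nearly all GC cells should be low, high memory cells should be almost entirely unswitched, and low memory cells should have more mutations, CD80 and PD-L2. Call your sort predominantly GC-derived, since strong extrafollicular proliferation also dilutes mCherry. If the cross is impractical, sort labeled IgM⁻ IgD⁻ memory and confine your conclusions to switched cells.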